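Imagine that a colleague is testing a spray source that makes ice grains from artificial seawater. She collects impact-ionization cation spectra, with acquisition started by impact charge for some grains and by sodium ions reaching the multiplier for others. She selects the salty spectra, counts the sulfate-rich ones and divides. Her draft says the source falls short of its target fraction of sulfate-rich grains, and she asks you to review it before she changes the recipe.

Before accepting the shortfall, I would split the counts by trigger. With this kind of recording, the recognized members of a subtype can gather in one mode, making their share depend on which spectra are counted. Whether sulfate-rich ice does so is something her own files can show.

She should compare the sulfate-rich fractions in the two modes, giving each fraction p from n spectra an error of √[p(1−p)/n]. If they are similar, with more than a couple of sulfate-rich spectra to go on, her original calculation stands.

If sulfate-rich spectra favor impact triggering, she should trim the impact-triggered traces to begin just after sodium and have them relabeled blind. Equal survival across subtypes favors her pooled fraction. If sulfate-rich spectra are preferentially lost, the impact-only fraction is the first thing to try. Finding the corresponding number of sulfate-rich spectra among rejected ion-triggered traces would back it up.

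The revised draft should set both the pooled and impact-only fractions against the target. She should change the recipe if both fall short.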